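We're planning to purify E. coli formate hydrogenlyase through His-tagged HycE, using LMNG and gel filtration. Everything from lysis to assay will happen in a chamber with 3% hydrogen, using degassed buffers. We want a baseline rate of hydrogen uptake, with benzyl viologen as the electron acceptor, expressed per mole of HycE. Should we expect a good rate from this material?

Oxygen inactivation would be the usual fear, but your sample never leaves the chamber.

You are also taking a multipart enzyme through a separation, which can shed weakly attached pieces. That misleads when the readout depends on a piece that goes missing. Under hydrogen this complex loses almost all its formate dehydrogenase, FdhF, so people mapping that subunit's contacts purify in air to keep some of it.

Your readout, however, is hydrogen oxidation at the nickel-iron site in HycE, which doesn't need FdhF. This is precisely the measurement that anaerobic purification suits, whereas air would cut the rate roughly twentyfold. Expect highly active protein and proceed as planned. Take the single predominant gel-filtration peak, which includes the membrane subunits, and measure initial rates in the chamber.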